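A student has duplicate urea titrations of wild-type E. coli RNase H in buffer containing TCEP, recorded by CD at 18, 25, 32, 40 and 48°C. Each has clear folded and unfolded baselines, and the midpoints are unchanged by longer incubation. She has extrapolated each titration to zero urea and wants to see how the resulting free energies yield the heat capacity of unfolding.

Each titration measures an equilibrium constant, giving ΔG = −RT ln K, provided only two states are populated. For this protein that reading becomes unreliable below 15°C, where a cysteine-dependent plateau in apparent ΔG biases ΔCp downward. Her lowest temperature is 18°C, so the ordinary derivation applies to her entire series.

Let Ts be the temperature of greatest stability. Since dΔG/dT = −ΔS, the unfolding entropy vanishes there. With constant ΔCp, integrating dΔH/dT = ΔCp gives ΔH = ΔHs + ΔCp(T − Ts), where ΔHs is the enthalpy at Ts. Integrating dΔS/dT = ΔCp/T gives ΔS = ΔCp ln(T/Ts). Substitution into ΔG = ΔH − TΔS yields:

ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)].

She should fit all ten values by least squares, with temperatures in kelvin. Five temperatures exceed the three parameters, so the residuals can show a poor fit. Resampling the duplicates within each temperature and refitting provides an uncertainty for ΔCp.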